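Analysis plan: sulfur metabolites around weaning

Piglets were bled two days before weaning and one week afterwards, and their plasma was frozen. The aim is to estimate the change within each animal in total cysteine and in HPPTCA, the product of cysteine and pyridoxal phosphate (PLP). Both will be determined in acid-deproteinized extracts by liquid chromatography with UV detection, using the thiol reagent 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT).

The two signals develop on different timescales. Cysteine is derivatized in minutes at pH 7.4, whereas HPPTCA reacts with unconsumed CMQT over roughly five hours after acidification. Conventional rapid, cold processing would therefore leave much HPPTCA undetected, and unequal delays could masquerade as an effect of weaning.

Timing will be established first, since it derives from a single laboratory and may differ in pig plasma. One spiked preparation will be injected at hourly intervals and again a day later. We expect a plateau from about five hours, persisting for at least 48 hours. Altering temperature, acidity or reagent excess will trigger a new check.

Each 50 µL aliquot will receive 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. At 15 minutes it will receive 10 µL of 0.1 M CMQT, and at 20 minutes, 10 µL of 3 M perchloric acid. Every tube, including calibrators, will then incubate at room temperature for five hours, or longer if the timing check requires. Chilling, neutralization and reagent removal are prohibited during incubation.

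Following centrifugation at 4 °C (12,000 × g, ten minutes), extracts will await injection at ambient temperature. Separation will use C18, 0.1 M trichloroacetic acid (pH 1.7) and an eight-minute ramp of 11–40% acetonitrile. HPPTCA, which elutes before the aminothiols, will be quantified by height at 355 nm.

Standards will be pooled pig plasma fortified with 1–100 µM HPPTCA, with the native response deducted. Stock will be protected from light at 4 °C and used within four hours. Recovery (%) will be 100 × (spiked result − unspiked result) / added concentration.

Peak assignment requires that separate cysteine, cystine and PLP controls be negative, and that sodium hydroxide pretreatment of ultrafiltrate eliminate the peak while increasing cysteine. Acidification and injection times will be logged, and each piglet's change will be calculated only when both measurements fall on the plateau.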